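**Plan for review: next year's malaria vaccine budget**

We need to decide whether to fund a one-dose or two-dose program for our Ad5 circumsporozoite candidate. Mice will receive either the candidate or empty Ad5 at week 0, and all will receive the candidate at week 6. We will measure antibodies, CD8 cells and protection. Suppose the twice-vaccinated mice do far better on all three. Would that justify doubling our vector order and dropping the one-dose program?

**Review**

Using empty-vector-first mice to represent one dose is common, but it usually handicaps the one-dose option. Mice already exposed to Ad5 generally make weaker antibody and CD8 responses to an Ad5-encoded antigen, sometimes none, and protection can suffer too. You could see your large gap even if one dose alone worked well, so it would not justify the order.

Add a buffer-then-candidate arm as the primary comparator, plus a buffer-only arm as the baseline for protection. Measure immune responses at week 8 and at your endpoint.

What the extra purchase buys is the two-dose result minus the buffer-then-candidate result. Your present contrast tells you only what the first dose's antigen adds beyond vector exposure.

The vector's effect is inconsistent across labs, and antibodies sometimes go up. Check yours by subtracting buffer-then-candidate from empty-then-candidate, separately for antibodies, CD8 cells and protection, using confidence intervals and two-sided tests.

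Hold the order for now, and fund two doses only if they beat buffer-then-candidate by enough to warrant the cost.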